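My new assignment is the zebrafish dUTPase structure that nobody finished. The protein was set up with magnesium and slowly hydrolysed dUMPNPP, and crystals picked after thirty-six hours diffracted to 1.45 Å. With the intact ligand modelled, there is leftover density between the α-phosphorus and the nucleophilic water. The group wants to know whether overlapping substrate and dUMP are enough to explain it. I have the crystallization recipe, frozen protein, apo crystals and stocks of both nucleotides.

Everything hangs on which dUMP coordinates I use. A soak would be quickest, but it shows how dUMP settles when it arrives from solution. I need its position after being made in this lattice. Attack inverts the phosphorus, and the product can hold its new oxygen on that axis even after magnesium and the leaving group disappear from the map. A relaxed phosphate could be an ångström or two away, enough to leave my density empty and make me believe in a pentacovalent species.

So my first job is to repeat the dUMPNPP recipe exactly and let the crystals grow old. I must not refresh the analogue, or I may keep seeing substrate.

For timing, I will follow hydrolysis by phosphorus-31 NMR and fit a first-order constant k. Roughly 3/k gives 95% conversion, though crystals may run at another pace, so I will freeze a series of ages.

I need proof of completion that doesn't depend on my mixture fit. That means omit maps with a solid monophosphate and no β- or γ-phosphate, backed by phosphorus anomalous differences if the signal allows. I will begin with an empty active site, build what the density shows, and repeat this for several crystals.

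I will still soak the apo crystals in dUMP. Laying both products over the thirty-six-hour structure will tell me which has an oxygen in the leftover density, across from the scissile bond.

Then I can refine substrate at q against aged product at 1 − q, with both restrained as tetrahedra. The leaving group sets q, provided it departs after cleavage. Since a five-coordinate model could fit as well, I will look specifically for a leaving group weaker than the α-phosphate, excessive B-factors on it at full occupancy, and diminished attacking water.

Only one enzyme supports this approach, and mine could release or rearrange its product before I freeze it. Should the two preparations agree, I can use either.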